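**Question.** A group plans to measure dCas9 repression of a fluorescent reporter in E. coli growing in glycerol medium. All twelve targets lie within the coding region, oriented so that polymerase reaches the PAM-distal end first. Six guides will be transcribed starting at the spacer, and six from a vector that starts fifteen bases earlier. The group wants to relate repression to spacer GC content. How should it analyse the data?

**Model answer.** Half of these barriers have surplus unpaired sequence on the side from which they will be dismantled. When removal works by stripping a strand from its partner, a free end probably helps to initiate it, so the surplus cannot be assumed neutral.

Here the fifteen-base leader may let polymerase dislodge six of the guides more readily. Their repression would be lower, and pooling all twelve could create or conceal a GC trend.

With purified polymerase, an unpaired 5′ extension raises PAM-distal read-through; extensions strengthen the block when they instead pair with the displaced DNA strand and bridge the bubble. The evidence for the tail effect is thin, and it is not established in cells. The group should therefore analyse the two sets separately, or preferably express all twelve guides without leaders. To test the suspicion, it should express several identical spacers with and without the leader, from the same promoter and backbone, and check guide abundance and 5′ ends. If the effect carries over, guides that retain the leader should repress less at comparable abundance.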